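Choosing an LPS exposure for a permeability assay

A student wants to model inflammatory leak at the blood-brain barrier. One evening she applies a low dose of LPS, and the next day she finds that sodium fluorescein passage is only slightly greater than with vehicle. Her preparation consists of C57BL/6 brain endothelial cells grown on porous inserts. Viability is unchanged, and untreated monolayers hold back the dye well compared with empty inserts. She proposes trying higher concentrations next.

A hasty report that LPS leaves this barrier intact would mistake one low concentration for the whole response curve.

Escalation can fail in living mice, where a single dose may become lethal before leak is reliable. Two smaller evening doses may work there, though findings vary among laboratories and need local confirmation.

These inserts cannot develop systemic illness, so the student should proceed. She should test a concentration series against vehicle at a fixed exposure time, then select the lowest concentration that increases fluorescein passage while preserving viability and cell coverage.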